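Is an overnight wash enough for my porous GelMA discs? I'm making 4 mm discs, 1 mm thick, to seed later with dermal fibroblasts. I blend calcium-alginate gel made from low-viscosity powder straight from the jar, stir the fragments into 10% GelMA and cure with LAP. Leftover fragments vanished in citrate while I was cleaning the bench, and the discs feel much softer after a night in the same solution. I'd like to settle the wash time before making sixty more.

Shorten your alginate before making the particles, and then leach for 48 hours. Citrate undoes the calcium crosslinks, but the chains still have to escape. Low-viscosity powder can be around 170 kDa and can linger beyond two days, probably because cured GelMA holds it back. Your leftover fragments faced no such barrier. Softness won't tell you either, since partly leached discs are also soft.

Stir a covered 20 mg/mL aqueous solution at 80 °C for three days, aiming for roughly 16 kDa. Dialyze against water in 3.5 kDa tubing, as 12–14 kDa tubing may lose your product, and freeze-dry. Redissolve at 20 mg/mL, gel in 13 mg/mL calcium chloride, then blend and cast as before. Soak the cell-free discs in 55 mM sodium citrate in PBS at 37 °C, and rinse well before seeding.

Labs have had mixed results, and the support is only qualitative imaging, so pilot this before making sixty. Use fluorescein-labeled alginate, both heated and unheated, and image the disc centers before and after leaching. If the heated version still glows, soak longer and check its chain length.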